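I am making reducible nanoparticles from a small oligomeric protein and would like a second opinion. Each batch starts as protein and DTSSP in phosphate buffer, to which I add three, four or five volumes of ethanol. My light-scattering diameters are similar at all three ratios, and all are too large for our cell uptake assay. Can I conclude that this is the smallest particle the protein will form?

That conclusion could blame the protein for a size set by your recipe. Every batch contained DTSSP while it assembled. Although you might expect a crosslinker to halt growth, more DTSSP at that stage can give bigger particles, probably by locking together clusters that would otherwise separate. Ethanol ratio may have little influence, so a flat series does not establish a minimum.

The batch you are missing is one that forms first and is fixed afterward:

1. Make up 1 mL of protein at about 3 mg/mL in PBS, leaving out DTSSP.
2. At room temperature, stir at 600 rpm and deliver 4 mL of absolute ethanol at 1 mL/min.
3. Collect the particles at 15,000 × g for 15 minutes and remove the supernatant.
4. Sonicate them into 1 mL of amine-free aqueous buffer. If you need a coating, include that protein at about 3 mg/mL.
5. Now bring DTSSP to 5 mM and stir at 4 °C for one hour.
6. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.
7. Spin at 20,000 × g for 30 minutes at 4 °C and sonicate into fresh buffer.

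Around 200 nm is a reasonable first expectation, with coated particles somewhat larger. That guidance rests on a single protein, and the bridging explanation is unproven, so prepare replicates and compare them with your present particles in one aqueous buffer. Electron microscopy will help separate large particles from clumps, and a reducing gel should show that they come apart into monomers.

Also measure how much protein you recover, since some unfixed cores dissolve once the ethanol is gone. Should that happen, put back only as much early DTSSP as they need to survive. Judge how small your protein can go after making this comparison.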